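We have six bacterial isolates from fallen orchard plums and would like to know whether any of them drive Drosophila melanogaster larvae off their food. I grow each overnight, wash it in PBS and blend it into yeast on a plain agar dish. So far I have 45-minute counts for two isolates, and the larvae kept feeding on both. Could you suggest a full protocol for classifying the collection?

Move the assay to nutrient agar and retest those first two isolates. The plate can determine whether bacteria repel larvae at all. Even Erwinia carotovora Ecc15, which drives most larvae away on LB agar, causes essentially no departure on plain agar. Its overnight cells apparently need to restart metabolism, and yeast paste is not enough. That explanation is inferred, and whether your isolates behave similarly needs testing.

1. Pour LB agar containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Keep plain plates so that you can test each live mixture on both surfaces side by side.
2. Resuspend each overnight culture in PBS to an OD600 of 200. Mix 100 µL into 0.5 g of baker's yeast, about 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, giving 40. Pilot densities from 5 to 40, expecting lower doses to act more slowly.
3. Put 100 µL on each plate and let it rest there for 30 minutes at room temperature before adding animals.
4. Prepare controls on LB in the same way. Larvae should leave live Ecc15 but remain on clean yeast, heat-killed cells and harmless E. coli, with bacterial densities matched.
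5. Add at least 40 rinsed second instars per plate and keep them in darkness. Record the fraction off the food repeatedly for at least 2.5 hours. Use triplicate plates in three independent experiments.

If Ecc15 fails on LB, fix the assay before classifying anything. If it works and an isolate does not, try apple-juice agar and a longer observation. Some bacteria cause no rapid escape even on nutrient plates, so a negative can be real, but report it only for the substrates, doses and durations you tested.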